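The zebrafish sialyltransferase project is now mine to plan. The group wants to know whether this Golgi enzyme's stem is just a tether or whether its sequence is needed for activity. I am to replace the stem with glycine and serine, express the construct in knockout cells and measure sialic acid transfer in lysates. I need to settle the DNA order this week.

Ordinarily I'd match the residue count, but that can make dispensable sequence look necessary. Overexpressed human FUT8 is about half as active with a matched linker, fully active at roughly half length and nearly dead with a minimal one. I don't know that this extends to our fish enzyme, so I'll order matched and half-length versions.

I'll compare activity per amount of enzyme, counting clipped protein, across three transfections with wild-type and empty-vector controls. If both lag, I'll try more lengths. If either consistently reaches wild type, I'll call the sequence unnecessary for activity here.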